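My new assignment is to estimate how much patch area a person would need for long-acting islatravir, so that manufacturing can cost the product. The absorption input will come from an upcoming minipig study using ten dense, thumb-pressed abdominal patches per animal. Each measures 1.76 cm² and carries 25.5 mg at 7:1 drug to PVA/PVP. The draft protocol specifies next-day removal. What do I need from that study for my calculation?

Area equals the required absorbed dose divided by the product of loading and absorbed fraction. Loading is about 14.5 mg/cm², so my answer hinges on that fraction.

Next-day removal would put it below 1%. In live minipigs these tips can take upwards of two days to dissolve, however quickly they deliver in rats or excised piglet skin. I would end up costing an enormous patch because most of the dose had been peeled off.

I need the protocol changed to 48 hours under cover. Most tips then dissolve, with plasma drug measurable for at least five days. Absorption spans about 5–60% among animals, which means roughly a tenfold spread in my area estimate.

I'll obtain each fraction by dividing plasma exposure per milligram applied by exposure per intravenous milligram. Using load minus residue would give only the best case and could undersize the product.

Human skin will need its own wear time established, so I'll budget for that work. Today I'll request the 48-hour amendment and tell manufacturing to expect a provisional range of areas.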